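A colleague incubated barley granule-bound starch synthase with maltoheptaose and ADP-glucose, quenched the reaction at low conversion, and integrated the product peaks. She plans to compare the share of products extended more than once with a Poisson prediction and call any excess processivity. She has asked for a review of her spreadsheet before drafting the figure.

Poisson statistics assume equal rates, but this enzyme's activity roughly triples between seven and eight glucoses, about where apparent processivity begins. At low conversion x, products reacting r times faster give a re-extended share near rx/2, so even distributive action could triple her expected value. She should repeat with maltooctaose and maltotriose, and measure subsaturating rates k for each length n at equal molarity. Her baseline concentrations should come from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), evaluated at matching glucose incorporation. Tails exceeding that baseline would suggest chain retention, though only indirectly.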